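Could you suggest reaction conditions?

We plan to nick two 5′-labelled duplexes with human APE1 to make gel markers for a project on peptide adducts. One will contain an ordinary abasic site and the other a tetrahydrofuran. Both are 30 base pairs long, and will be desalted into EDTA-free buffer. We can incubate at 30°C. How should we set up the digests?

Chelator carried over from stocks is the usual concern, but yours will have none. Giving two substrates one recipe does resemble a known trap, in which the one further from its optimum seems unreactive. Peptide-thiazolidine adducts behave that way. They withstand micromolar APE1 in standard buffer, yet are slowly cut by 20 nM at pH 6.8 with 0.1 mM MgCl2, as a 3′ label can confirm.

That trap needs a substrate that the standard recipe suits badly. Neither of yours carries a peptide, and both cut readily in it.

Use 20 mM HEPES at pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Add 1 nM APE1, incubate for ten minutes, and run the products on a 20% urea gel.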